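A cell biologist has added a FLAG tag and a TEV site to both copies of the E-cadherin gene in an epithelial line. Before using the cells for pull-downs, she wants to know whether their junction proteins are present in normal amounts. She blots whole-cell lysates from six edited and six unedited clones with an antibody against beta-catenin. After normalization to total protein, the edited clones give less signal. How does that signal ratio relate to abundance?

Within the linear range, a band's background-subtracted signal is S = k × L × A. Here L is the amount of lysate loaded, A is the target's abundance in it, and k is the efficiency with which the target is transferred and detected. Dividing by loading gives N = k × A. The ratio of group means is therefore:

R = (k_edited / k_unedited) × (A_edited / A_unedited).

R measures relative abundance only if the first factor equals one. That can fail when the blotted protein is tagged in just one group, since even a short tag can smear a band and weaken its signal. One would then run both genotypes with and without protease and take R from the cleaved samples.

Here the tag is on E-cadherin, while the antibody detects beta-catenin. Beta-catenin is untagged in every clone, and denaturation separates it from its partner. The efficiencies cancel, leaving R = A_edited / A_unedited.

She should divide the edited mean by the unedited mean, calculate a confidence interval across clones, and report that as relative beta-catenin abundance. No digestion is needed.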